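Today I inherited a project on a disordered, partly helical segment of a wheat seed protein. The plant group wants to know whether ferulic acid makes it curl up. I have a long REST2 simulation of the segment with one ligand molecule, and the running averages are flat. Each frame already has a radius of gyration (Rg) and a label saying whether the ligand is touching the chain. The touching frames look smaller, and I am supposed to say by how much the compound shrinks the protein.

I should simulate the segment alone and measure shrinkage against that apo run, matching the force field, box, temperature ladder and length. The non-touching frames are a risky substitute. They can be about 1 Å more expanded than apo despite flat averages, enough to explain an entire apparent contraction. Possibly the ligand captures compact shapes and leaves a poorly sampled, extended remainder. Evidence on how general this is remains thin, so I will check those frames against apo myself.

From the unscaled replicas I will calculate ΔRg = Rg(bound) − Rg(apo), counting heavy-atom contacts within 6 Å as bound and adding blocking errors in quadrature. A difference within error means no detectable change in mean size.

Even then, compact helical shapes could have gained population. I will map Rg against Sα, a smooth count of helical six-residue windows, and compare the compact helical fraction in the apo and bound ensembles under several thresholds.

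Until the new run finishes, the plant group can have a description of how the two sets of frames differ, with the compound's effect marked as undetermined.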